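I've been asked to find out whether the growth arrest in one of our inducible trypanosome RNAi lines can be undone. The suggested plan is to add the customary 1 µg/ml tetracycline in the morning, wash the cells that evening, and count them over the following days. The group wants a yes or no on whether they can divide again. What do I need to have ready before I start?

I need a dose before anything else. A flat growth curve would mean little if the knockdown were still running, and our customary concentration is 500 times what one VSG RNAi line requires. That line arrests maximally in 300 pg/ml doxycycline, which behaves more consistently than tetracycline at about 2 ng/ml. After a 12-hour doxycycline pulse and a wash, it regrows from a small minority of cells. Perhaps too little drug survives the wash to sustain RNAi, or perhaps a few cells never fully arrest.

Our line could have another threshold, and I shouldn't assume that less drug means more recovery. I'll set up 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside the customary induction. At 12 hours I'll wash half of each, then follow counts and target mRNA for at least three days. Tenfold dilutions plated beside washed, uninduced cells will estimate survival, and reinducing any regrowth will check for resistance.

I'll base my answer on the lowest dose that keeps unwashed cells fully arrested, and say no only after confirming that induction stopped.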